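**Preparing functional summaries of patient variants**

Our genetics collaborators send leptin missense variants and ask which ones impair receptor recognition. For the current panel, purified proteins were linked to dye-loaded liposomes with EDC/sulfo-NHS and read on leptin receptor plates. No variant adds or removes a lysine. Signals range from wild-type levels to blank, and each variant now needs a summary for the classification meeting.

Most people would divide by the wild-type signal and call low values defective. However, substitutions that spare lysines can still make active protein look inactive, probably through altered coupling yield or orientation. Follow these steps before classifying anything.

1. Express wild type and every variant with the same terminal Avi-tag, away from the receptor contacts, so that all share one anchor.
2. Biotinylate with BirA and remove leftover biotin, which would compete for liposome sites.
3. Boil and cool a sample, add threefold excess neutravidin, and run SDS-PAGE. Require a nearly complete shift, because unlabeled protein cannot load.
4. Distribute one purified lot of neutravidin liposomes among the proteins to keep the carrier constant.
5. Titrate from roughly 1–4 nM protein at 1 µM lipid. Use equal molar loading without passing the peak, because excess can reduce fluorescence.
6. Include blocker-only wells for each protein, since mutations can also change stickiness.
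7. Until retesting is finished, write "conjugate binding not detected." Nobody knows how common the artifact is, so the original reading cannot establish a defect.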